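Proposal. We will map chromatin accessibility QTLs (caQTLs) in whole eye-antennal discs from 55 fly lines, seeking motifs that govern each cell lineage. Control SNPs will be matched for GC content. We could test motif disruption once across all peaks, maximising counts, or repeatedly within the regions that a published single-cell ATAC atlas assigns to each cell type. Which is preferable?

Review. Base composition would be most reviewers' objection, but your matching covers it.

My concern is that one number would summarise parts that behave differently. Unresponsive parts weaken a local effect, and opposing parts subtract from it. Seedlings moved onto the inhibitor fluridone branch more on old root and less on new root, so total counts can barely change.

Your risk is the weakening. A lineage's factor controls few peaks, and variants in all the others will bury its enrichment, suggesting that only ubiquitous factors matter.

Take the second route. The atlas can come from other flies, provided that tissue and stage match. For each cell type, restrict both caQTLs and non-associated control SNPs to its accessible regions, since restricting only caQTLs would mistake ordinary motif content for genetic effects. Apply Fisher's exact test and correct over every motif and set. Filter lightly, because a real motif may be altered by only a few dozen caQTLs, and retain the pooled test for broadly acting factors.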